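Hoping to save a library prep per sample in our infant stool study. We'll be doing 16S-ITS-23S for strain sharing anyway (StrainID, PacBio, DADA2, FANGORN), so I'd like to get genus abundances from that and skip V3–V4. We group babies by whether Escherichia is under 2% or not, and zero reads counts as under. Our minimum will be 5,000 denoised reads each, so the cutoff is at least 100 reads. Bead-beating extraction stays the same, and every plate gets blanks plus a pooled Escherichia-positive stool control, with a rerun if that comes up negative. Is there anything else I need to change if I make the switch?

One hundred reads out of 5,000 sounds comfortably clear of sampling noise, and away from the boundary it is. Extraction is unchanged, so it adds no new bias, and the blanks cover contamination. But could a baby with well over 2% Escherichia still return zero on a plate that passes?

DADA2 needs repeated, error-free copies of a sequence to establish a variant. Across an amplicon of roughly 2.5 kb, even accurate PacBio reads often contain an error. Escherichia also carries seven rRNA operons, which commonly differ across the ITS, so its reads are divided among several variants, and further divided if strains coexist. One hundred reads could become about fourteen per operon for one strain, or five for three strains, with only some being perfect. Variants lacking support can be discarded, shrinking or erasing the genus. In V3–V4, those same copies mostly collapse into one or two well-supported sequences.

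Does the depth minimum protect you? It counts reads that survived denoising, so dominant organisms can supply all 5,000 after Escherichia has been lost. The pooled control can also stay positive through an abundant strain, and a positive result says nothing about accuracy near 2%. Because zero counts as under, any dropout would become a group assignment, potentially affecting babies with mixed strains most.

Genus counts do not need exact variants, though. A read with a few errors is still readily classified at that level, so this loss is avoidable without another library. What would remain is the risk that different primers and a longer amplicon shift the proportions, including through poorer recovery of Bifidobacterium, which can dominate the denominator in infants.

I would switch, but calculate genus abundances by classifying quality-filtered, chimera-screened reads before denoising, keeping DADA2 for strain sharing. Before dropping V3–V4, run both methods on about two dozen extracts, favoring those near 2% and including some zeros. If the groups agree apart from borderline sampling noise, skip it for the rest. If they disagree systematically, keep V3–V4 for the grouping.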